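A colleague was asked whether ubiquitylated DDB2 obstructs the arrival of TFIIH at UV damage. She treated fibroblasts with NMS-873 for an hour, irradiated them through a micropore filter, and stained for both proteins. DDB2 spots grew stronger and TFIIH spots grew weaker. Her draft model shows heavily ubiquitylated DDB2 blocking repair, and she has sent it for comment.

The retained DDB2 may actually carry less ubiquitin. Like proteasome inhibition, advance p97 inhibition can stifle UV-induced ubiquitylation, including that of XPC, probably by exhausting free ubiquitin. Results elsewhere are inconsistent, so check these fibroblasts. Compare drug and vehicle, with and without UV, in denatured, nuclease-treated lysates at 15 minutes, measuring ubiquitin per recovered DDB2 and XPC. To test retention itself, rescue DDB2 knockouts with wild type or the ubiquitylation-deficient mutant lacking residues 1–40. Confirm ligase assembly and activity, compare TFIIH recruitment, and then add drug to expose its other effects.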